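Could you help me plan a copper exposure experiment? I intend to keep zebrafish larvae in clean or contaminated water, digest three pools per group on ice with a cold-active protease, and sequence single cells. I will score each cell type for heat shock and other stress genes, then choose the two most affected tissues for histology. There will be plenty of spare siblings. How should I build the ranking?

First establish which scoring genes reflect the intact animal. Zebrafish larvae go on transcribing heat shock genes during digestion on ice, so your score could mix the copper response with RNA made in the tube. A warm digest cannot settle this, since it induces stress genes itself.

1. For both water conditions, homogenize replicate sibling pools immediately. This is your essential reference. Also prepare replicated bulk digests with and without 4-thiouridine (4sU), which marks new RNA. If feasible, label intact larvae for an equal time and homogenize them directly.

2. Use 10 mM 4sU in the dissociation buffers for at least 30 minutes, shielded from light. Avoid long incubations at that dose.

3. Extract RNA and alkylate it for 15 minutes at 50°C in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate. Quench with 20 to 40 mM DTT, then sequence.

4. Count T-to-C conversions with base quality of 20 or more. Mask positions with over 25% mismatches or fewer than ten reads to remove false calls. Each gene's labeling rate is the fraction of unmasked T positions read as C, and the unlabeled digests show the background.

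5. Flag genes labeled more strongly in digests than in labeled intact larvae. Without that control, flag those that are both highly labeled, say five standard deviations above the mean across genes, and more abundant than in the homogenate. Trust a negative only if other genes took up label.

6. If scoring genes are flagged, label the single-cell digests too. Fix in 80% methanol at −20°C for at least 30 minutes, apply 10 mM iodoacetamide for 13 to 16 hours at room temperature, and quench in 100 mM DTT for 5 minutes. Try discarding molecules with two or more conversions, and see whether expression approaches intact levels.

Choose your histology tissues using only genes that match their intact reference, directly or after filtering.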